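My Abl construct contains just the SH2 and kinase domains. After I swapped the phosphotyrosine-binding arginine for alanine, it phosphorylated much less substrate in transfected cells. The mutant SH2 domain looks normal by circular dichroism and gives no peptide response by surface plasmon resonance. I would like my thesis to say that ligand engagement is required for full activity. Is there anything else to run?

Check whether the mutation also alters the SH2 surface that activates Abl, since circular dichroism cannot see such local changes. Collect ¹H-¹⁵N HSQC spectra of labelled wild-type and mutant SH2 domains under identical conditions, both without peptide. Map shifted or missing peaks onto the active-state SH2–kinase structure. If only the pocket is affected, your claim gains support. If the interface is affected, damage there is possible though unproven, so claim only that an intact pocket is required, and test whether peptide stimulates the purified wild-type construct.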